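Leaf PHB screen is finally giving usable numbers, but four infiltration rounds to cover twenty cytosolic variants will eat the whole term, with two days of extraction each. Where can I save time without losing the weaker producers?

The biggest saving is to drop the polymer extraction and run acid methanolysis directly on dried leaf. That cuts two days to about one for a whole batch, and avoids recovery losses that hit weak producers hardest.

Freeze-dry overnight and weigh 10 to 20 mg into glass tubes with PTFE-lined caps. Add 1 mL chloroform and 1 mL methanol containing 15% sulfuric acid, with benzoic acid as the internal standard. Heat at 100 °C for about three hours in a fume hood, cool, add 1 mL water and inject the dried organic phase. Check this against your current method first, using leftover strong, weak and negative samples.

Then I'd compress the rest:

- Infiltrate all twenty variants in one round. Four patches per leaf and two leaves per plant let fifteen to twenty plants carry four or five replicates of each variant, with a reference on every leaf. Spread each variant across different plants and randomise positions.
- Harvest once, at your best established time point, and freeze everything so that the chemistry can be batched. Cytosolic PHB builds up slowly and can be undetectable at peak expression, so don't harvest earlier or drop any repeat infiltration without first testing the change on a weak producer.
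- If you have GC-MS, use selected ion monitoring, with m/z 103 and 74 for methyl 3-hydroxybutyrate. The extra sensitivity lets you use smaller patches.
- Save full replication for a second round covering the leaders and anything borderline.

Include empty-vector and no-PhaC controls, because direct methanolysis also detects 3-hydroxybutyrate that was never polymerised. If that background is appreciable, wash the powder with warm ethanol or methanol first, which leaves PHB behind. Spike blank leaf with a low PHB standard to establish your detection limit, and retest anything near it with more tissue.

I wouldn't pool different variants or eliminate any by Nile red staining, since both can hide weak producers. If you can't fit everything into one infiltration day, do two batches a few days apart with the same reference. Either way, sow the confirmation plants now, and you should finish in about four to six weeks.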